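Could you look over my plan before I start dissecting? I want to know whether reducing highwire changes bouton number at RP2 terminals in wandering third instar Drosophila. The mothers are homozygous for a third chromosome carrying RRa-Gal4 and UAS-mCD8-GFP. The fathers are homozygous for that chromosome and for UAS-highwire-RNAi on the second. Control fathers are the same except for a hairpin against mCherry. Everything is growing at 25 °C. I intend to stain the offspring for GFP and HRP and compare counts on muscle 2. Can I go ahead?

Dissect the offspring of the crosses you already have, because their genotypes suit your question. RRa-Gal4 can miss RP2 in third instars when an outcross leaves just one copy of the driver-GFP chromosome, which labels essentially only aCC. Your mothers and fathers are all homozygous, so every larva inherits two copies, and the usual comparison applies.

1. Keep both crosses at 25 °C, on the same food and at similar density. Collect wandering larvae from several vials of each.
2. Fillet, fix and stain the two genotypes side by side for GFP and HRP, and image them with the same settings.
3. Confirm the pattern in your first preparations. Labs report mixed results with this driver, so look for RP2 posterior to aCC in the nerve cord, and note the fraction of hemisegments with green terminals on muscles 1, 2, 9 and 10. You should see labeling on all four muscles.
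4. Choose the abdominal segments to score in advance, and code the images so that you count without knowing the genotype.
5. On muscle 2, count only boutons that you can trace to the labeled RP2 axon. HRP also reveals the other neurons that supply this muscle, and including their boutons would dilute any effect.
6. Verify that the hairpin reduces its target in RP2 itself. GFP shows that the driver is active, but it does not tell you how well the RNAi works.
7. Average the counts within each larva, and report the difference between genotypes with a confidence interval, treating larvae as the replicates.

The mCherry hairpin offspring are the right reference, since they match the experimental animals in driver, reporter and hairpin dosage. Do not use muscles 9 and 10 as untargeted controls, because RP2 reaches them too. You have no further stocks to build.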